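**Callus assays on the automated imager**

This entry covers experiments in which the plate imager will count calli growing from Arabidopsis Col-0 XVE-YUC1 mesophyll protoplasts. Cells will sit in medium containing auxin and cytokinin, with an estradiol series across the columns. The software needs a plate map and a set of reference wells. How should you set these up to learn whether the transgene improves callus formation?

1. **Give wild-type Col-0 half the wells at every dose, including zero.** XVE-YUC1 cells form callus more often than wild type even without estradiol, so they cannot supply their own negative control.
2. **Include untreated, vehicle, and 0.1, 1 and 5 µM wells for each genotype.** Expect the line to lead without inducer and at 0.1 µM, but not at the two higher doses.
3. **Match cell density and dosing time, and hold DMSO at 0.1% in treated wells.** Otherwise, handling differences could pass for a genotype effect.
4. **Assign wild type under the same treatment as each reference.** Setting the line's vehicle wells to 100% erases their gain and can leave a curve that suggests only inhibition. If the software allows just one reference, export the raw counts.
5. **Image on day 14 and divide calli by cells plated.** This puts both genotypes on the same scale.
6. **Plot both curves and report the gap at each dose.** The gap at zero is part of the result, so keep it in the figure.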